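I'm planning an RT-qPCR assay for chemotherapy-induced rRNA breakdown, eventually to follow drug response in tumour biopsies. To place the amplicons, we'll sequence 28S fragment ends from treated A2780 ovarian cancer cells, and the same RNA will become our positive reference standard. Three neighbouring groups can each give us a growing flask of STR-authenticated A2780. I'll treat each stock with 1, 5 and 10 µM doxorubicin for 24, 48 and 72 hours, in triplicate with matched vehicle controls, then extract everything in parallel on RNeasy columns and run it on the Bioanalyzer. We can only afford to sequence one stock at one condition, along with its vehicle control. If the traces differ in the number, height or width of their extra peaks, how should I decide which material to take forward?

Extra Bioanalyzer peaks can be read as human rRNA fragments only if all the RNA in the tube is human. Your cells are arriving as growing flasks from three labs, and STR authentication says nothing about mycoplasma. Bacterial 23S rRNA runs between human 18S and 28S, and 16S runs just below 18S, both where you would look for breakdown products. Choosing the tallest, sharpest extra peaks could therefore select an infected stock.

The vehicle controls help, but do not fully exclude this. As doxorubicin kills the human cells and lowers their RNA yield, bacterial RNA could become a larger share of the sample, so its peaks might seem to grow with dose and time. Triplicates would share the infection and agree. I have no reason to think any particular flask is contaminated, but the mistake would be costly, since this RNA will both position your amplicons and define a positive result. Discarding bacterial reads afterwards would not repair the standard.

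Handling damage worries me less, because parallel extraction and intact vehicle traces would largely rule it out. RNeasy columns lose RNA below about 200 bases, but should keep the large fragments you are comparing. Real differences in drug sensitivity between stocks are also plausible, so peak shape alone cannot decide. Several modest, broad peaks may be true cleavage, whereas a heavy smear at the harshest condition probably includes secondary decay, whose scattered ends would be poor guides for primers.

I would test all three stocks for mycoplasma by PCR on arrival, keeping them apart, and drop any positive one before treatment. Among the clean stocks, look for a condition where the same extra peaks appear in all three replicates, are absent from vehicle and rise as intact 28S falls. Before paying for sequencing, run a northern blot of that RNA with human-specific probes near both ends of 28S, to confirm where the fragments come from. Then take forward the earliest, mildest condition that gives clear 28S fragments and enough RNA for your standard, even if another trace looks more dramatic. I would be fairly confident that such material represents the breakdown you want to measure.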